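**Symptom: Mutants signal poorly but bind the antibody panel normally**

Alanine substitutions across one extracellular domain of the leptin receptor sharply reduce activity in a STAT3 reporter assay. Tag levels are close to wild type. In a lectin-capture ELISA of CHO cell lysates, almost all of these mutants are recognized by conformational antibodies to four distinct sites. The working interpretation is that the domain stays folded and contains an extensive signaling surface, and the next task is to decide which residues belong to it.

Retest the ELISA-positive mutants with the same antibodies by flow cytometry of fixed, permeabilized cells before assigning any signaling surface. A region can look intact in lysates yet show widespread binding loss in membranes. Extraction or lectin selection may be responsible, although the mechanism and its generality remain unproven.

**Procedure:** Bring both assays into their linear ranges using wild type, aiming for cell staining over five times background. Convert readings to 100 × (mutant − mock)/(wild type − mock). Among mutants with at least about 40% of normal expression, flag those for which every conformational antibody drops below 50%. Replicate borderline values, then map both sets of calls onto the domain.

**Interpretation:** Mutants that retain binding in both formats remain candidates for a specific signaling role. Those impaired in both may be globally misfolded. Label the remainder format-dependent and measure their surface delivery, because cytometry cannot settle the matter alone. The reporter defect shows that these residues matter, but does not tell you why. If cells cannot be stained, leave the folding question open.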